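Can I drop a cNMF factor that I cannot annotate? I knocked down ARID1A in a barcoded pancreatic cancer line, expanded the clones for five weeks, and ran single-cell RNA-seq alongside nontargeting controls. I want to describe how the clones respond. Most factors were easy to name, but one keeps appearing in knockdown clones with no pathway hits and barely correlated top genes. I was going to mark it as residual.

Test it first. NMF can pool cells that each derepress different genes, so this factor may measure variability. Permute each gene independently across cells and refit at the same rank 30 times. Compared with those shuffled factors, are your factor's highest-usage cells less correlated with one another? Does its median usage per clone better track dispersion, the median distance to the clone's PCA centroid? If both hold after depth matching and among knockdowns alone, and independent evidence such as ATAC peak entropy agrees, report a variability axis without a shared state. Another line may reproduce it with different genes.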